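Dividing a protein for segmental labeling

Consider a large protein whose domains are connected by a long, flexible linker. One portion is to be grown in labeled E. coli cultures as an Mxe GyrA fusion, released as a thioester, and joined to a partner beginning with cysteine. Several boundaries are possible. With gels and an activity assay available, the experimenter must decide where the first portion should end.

A useful junction must survive expression, cleave with thiol and then ligate. Cleavage tables alone do not identify it. The recommended residues Lys, Arg and Gln often allow about half the fusion to cleave within the cell at 25–37 °C. Conversely, the supposedly poor Gly releases readily and gives ample fragment.

This behavior is established for one large, dimeric protein, and may owe more to local sequence than to the terminal residue. Because findings vary among laboratories, each new construct should be checked without label.

Select several sites, since relocation can reduce losses from about half to a tenth. Include Gly where tolerated, pairing each substitution with its native counterpart. Express for 6 hours at 25 °C and assess intact fusion by electrophoresis. Load chitin in thiol-free buffer, then apply 200 mM MESNA in 500 mM HEPES, pH 7.4, at room temperature for over 12 hours. Examine the resin for uncleaved material, ligate the candidates at equal concentrations, and measure activity. Take forward the boundary that yields the most functional ligated protein per liter.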